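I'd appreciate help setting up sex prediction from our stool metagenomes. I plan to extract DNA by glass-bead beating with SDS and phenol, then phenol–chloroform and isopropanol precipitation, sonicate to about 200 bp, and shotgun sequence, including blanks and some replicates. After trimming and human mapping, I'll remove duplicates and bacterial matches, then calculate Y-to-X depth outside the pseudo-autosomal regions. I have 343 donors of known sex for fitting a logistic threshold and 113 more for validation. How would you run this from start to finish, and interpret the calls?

If I imagine wrong calls despite clean blanks and agreeing replicates, my first suspect is too little human DNA. Stool is often well below 1% human, and a male with few reads can show no Y by chance. Roughly 0.2% of male reads map confidently to Y, so 500 human reads yield about one, whereas 10,000 yield about twenty. That matters for the poorest samples, but it is visible and handled by a minimum count.

My second suspect is microbial or dietary DNA mapping reproducibly to Y, which blanks would miss. It would need to approach the male signal across many loci. Bacterial filtering and stringent mapping make that unlikely, and the known females would expose it.

Third, a tube mislabelled at collection would give concordant replicates and the wrong answer. That should be occasional, and frequent swaps would show up in validation. None of these undermines the design.

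I would extract and sonicate as planned, mixing sexes across batches and using unique dual indexes. I would start with roughly 20 million read pairs per sample, making sure the provider hasn't removed host reads. After trimming, I would map to a human reference with the Y pseudo-autosomal regions masked, keep pairs with mapping quality of at least 30, and remove duplicates and bacterial matches. I would exclude pseudo-autosomal, X-transposed and repetitive regions, then divide X and Y counts by their callable lengths. Males should cluster near a ratio of 1 and females near 0.

Using only the 343 donors, I would fit the logistic model, penalised in case separation is complete, and downsample to set a minimum, probably around 5,000 to 10,000 human reads. I would freeze both rules and test the 113 once, reporting accuracy by sex and the no-call rate. I expect near-perfect calls with adequate coverage, and 113 correct would put the 95% lower bound near 97%. The calls indicate chromosomal sex. Low-count samples need more sequencing, intermediate ratios suggest mixtures or occasionally aneuploidy, and confident mismatches warrant an identity check first.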